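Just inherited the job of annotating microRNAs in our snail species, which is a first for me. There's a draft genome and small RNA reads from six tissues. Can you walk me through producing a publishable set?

I'd predict candidates with miRDeep2, then curate them by hand against MirGeneDB criteria, since false positives are what reviewers will look for.

Trim adapters with cutadapt, check quality with miRTrace, and keep reads of 18 to 26 nt. Pool all six tissues for discovery, supplying mature sequences from MirGeneDB molluscs such as Lottia and Crassostrea. Separately, run MirMachine on the genome to find conserved families that your tissues may not express.

Inspect each hairpin's read stack. Require reads from both arms, mostly 20 to 26 nt, with consistent 5′ ends, at least 16 paired bases, roughly 2 nt 3′ overhangs and a loop of at least 8 nt. Remove rRNA and tRNA matches, and scrutinise repeats. Molluscs have abundant piRNAs even in somatic tissues, so distrust loci dominated by 26 to 31 nt reads in the unfiltered data. List near misses separately as candidates.

Assign families by seed and precursor similarity, and report completeness against the expected molluscan families. Search the raw reads before claiming any loss, and check that apparent duplicates aren't uncollapsed haplotypes in your draft assembly.

Publish a GFF, precursor and mature sequences, structures with read stacks, tissue counts and software settings, and deposit the reads in SRA or ENA. Give novel genes provisional names.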